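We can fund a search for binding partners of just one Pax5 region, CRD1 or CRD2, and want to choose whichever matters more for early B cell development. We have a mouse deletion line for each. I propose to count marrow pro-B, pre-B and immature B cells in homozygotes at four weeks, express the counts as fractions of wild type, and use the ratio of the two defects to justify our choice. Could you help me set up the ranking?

Before ranking anything, breed the CRD1 deletion over a null and measure it at both doses. CRD1 homozygotes have about two- to threefold more Pax5 in pro-B cells, whereas deleting CRD2 alone raises it only slightly. Your ratio would therefore mix domain and dose, and may undervalue CRD1. Over a null, its protein level is nearer normal and its defect is greater.

Cross Δ/+ with +/− and keep the intercrosses for Δ/Δ. As the size of the defects drives your choice, do this for CRD2 too. Count Δ/−, Δ/Δ, +/− and +/+ together, gating pro-B cells without CD19. Measure intracellular Pax5 in matched stages with an antibody to residues 154–284, subtract background from non-expressing cells, and scale to +/+.

Excess protein probably softens the homozygous defect, but a lone weakened copy could also exaggerate it, even if +/− mice look normal. Present each ranking beside the protein levels. If the same region leads at both doses, fund that search. If the order changes, report it as dose-dependent and choose on other grounds.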